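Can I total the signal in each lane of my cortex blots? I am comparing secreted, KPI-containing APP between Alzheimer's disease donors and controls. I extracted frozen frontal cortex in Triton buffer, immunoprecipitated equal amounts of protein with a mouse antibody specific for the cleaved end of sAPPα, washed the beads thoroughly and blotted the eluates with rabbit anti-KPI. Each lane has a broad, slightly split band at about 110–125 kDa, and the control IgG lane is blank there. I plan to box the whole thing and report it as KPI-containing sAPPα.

**Best answer**

Yes, box the whole signal and report it as you propose.

Totalling anti-KPI signal causes trouble when cortex extract is loaded directly. The antibody can then detect an extra band near 100 kDa, possibly immature APP or APLP2, which neither sAPPα nor sAPPβ antibodies recognise. Even the upper band can include full-length APP, especially after detergent extraction. With those samples, you would measure only the upper band that aligns with the cleavage-specific signals, and anti-KPI alone would not establish secretion.

Your lanes, however, contain material captured through the cleaved end of sAPPα. Full-length APP, whether mature or immature, lacks that free end, as does APLP2, so these are left behind in the unbound extract. The blank IgG lane argues against nonspecific carry-over. Any sAPPα derived from APP695 is captured, but it has no KPI domain and is invisible on your blot. The breadth of your band is consistent with overlapping APP751 and APP770 products and variable glycosylation, all of which belong in your measurement.

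You can therefore use ordinary densitometry.

1. Use unsaturated images, and confirm with a dilution series of input extract that both capture and detection respond proportionally.
2. Draw one box around the entire 110–125 kDa signal, and use the same box size in every lane.
3. Subtract local background, measured from a clear area of the same size.
4. Divide each value by that of a pooled reference extract, precipitated from the same amount of protein and run on the same membrane. A housekeeping protein will not work here because it does not survive the washes.
5. Average any technical replicates, and compare the groups using one value per donor.

Label the result as relative KPI-containing sAPPα. Your capture antibody has already established that it is a cleavage product, so trimming off the lower part of the band would only discard real signal.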